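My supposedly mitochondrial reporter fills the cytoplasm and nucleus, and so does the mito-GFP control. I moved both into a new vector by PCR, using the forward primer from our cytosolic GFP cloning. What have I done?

You have most likely left the targeting sequence behind. A forward primer designed for cytosolic GFP anneals at the start of GFP, downstream of an N-terminal mitochondrial presequence, so the PCR copies the fluorescent protein without it. The product still glows, but it stays in the cytoplasm and diffuses into the nucleus. Both constructs failing together fits that well.

To confirm it, align the primer with the original plasmid maps, then sequence the new clones from the promoter or send them for whole-plasmid sequencing. Don't rely on a gel, since a single COX8 presequence is only about 90 bases.

The result tells you what to do next:

- If the presequence is missing, repeat the PCR from the original mitochondrial plasmids with a forward primer that anneals at its start. Include your cloning overhang, a Kozak sequence, the presequence's own start codon and about 20 matching bases. If it has tandem repeats, prime just upstream in unique sequence or move the insert by restriction digest.
- If it is present, check the junctions. An upstream start codon or N-terminal tag from the vector can bury the presequence, while a missing start codon or frameshift can leave translation starting at GFP. Rebuild so that the presequence comes first and is in frame.
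- If the sequence is all correct, transfect the original mito-GFP alongside the new one. If only the new one is diffuse, reduce the DNA, as the new promoter may be overloading import. If both are diffuse, check cell health and membrane potential with TMRM.

If the original templates are unavailable, add the presequence to your current clones as a short synthetic fragment. Check too that the reporter hasn't lost any other domain lying upstream of GFP.

Sequence the rebuilt clones, then look for overlap with MitoTracker and a dark nucleus at about 24 hours. Keep the faulty ones if they are otherwise intact, because they make well-matched untargeted controls.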